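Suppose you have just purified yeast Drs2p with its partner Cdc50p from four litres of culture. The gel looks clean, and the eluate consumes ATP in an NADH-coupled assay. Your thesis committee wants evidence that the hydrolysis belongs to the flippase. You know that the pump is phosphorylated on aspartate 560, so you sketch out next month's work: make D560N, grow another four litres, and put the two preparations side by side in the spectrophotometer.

Order primers for E342Q as well, and make that your main control. D560N sharply lowers expression of both Drs2p and Cdc50p, so four litres may give you very little. Any contaminating ATPase that travels with the complex would dwindle too, and a flat trace could not tell you which enzyme you had lost. E342Q blocks dephosphorylation, keeps Cdc50p and purifies at wild-type levels. Save D560N for work that requires no phosphoenzyme.

Nobody should quote you a fold loss from this evidence, which is qualitative and concerns one complex overexpressed in yeast. Measure it. Grow small cultures together and blot equal total membrane protein for both subunits. Then compare pilot eluates from equal culture volumes against wild-type dilutions. Call the mutant-to-wild-type yield ratio r. You need four litres divided by r.

Finally, keep phosphatidylserine present and assay with and without phosphatidylinositol-4-phosphate. The difference is the flippase's activity. Your control should have normal amounts of both subunits, a similar background per eluate volume and no stimulation. It should also fail to rescue a deletion strain.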